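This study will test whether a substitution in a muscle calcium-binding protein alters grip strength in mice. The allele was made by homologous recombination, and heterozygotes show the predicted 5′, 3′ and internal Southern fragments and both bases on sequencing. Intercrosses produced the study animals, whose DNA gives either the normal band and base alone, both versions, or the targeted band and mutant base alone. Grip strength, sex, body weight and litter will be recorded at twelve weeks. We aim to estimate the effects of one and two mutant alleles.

Genotypes will be used as called. Correct Southern fragments can conceal a normal copy retained in a large tandem duplication when only heterozygotes have been examined, because the untargeted chromosome supplies the same band and base. Here, one class of offspring has only the targeted band and mutant base. A retained normal copy would have appeared in those animals, so it is excluded, and no further structural work is planned.

The analysis will proceed in these steps.

1. We will classify each mouse as wild type, heterozygous or homozygous from its existing results. Genotype counts will be compared with the expected 1:2:1 ratio by a chi-squared test.

2. An operator unaware of genotype will test the animals in random order, using the same meter at the same time of day. Each mouse will contribute the mean of three valid pulls, making the animal the unit of analysis.

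3. Exclusions will be limited to injury, failure to grasp the bar and equipment faults. They will be decided before genotypes are revealed and reported for each group.

4. We will fit a linear mixed model with genotype and sex as fixed effects and litter as a random effect. Genotype will have three categories, so heterozygotes are not assumed to fall midway.

5. We will inspect residuals and use log-transformed force if the spread rises with the mean.

6. Each mutant group will be compared with wild type. We will report differences with 95% confidence intervals and apply Holm's correction to the two P values.

7. A secondary model will add body weight to show whether any difference persists among animals of similar size.

The report will state that the mutant sequence replaced the normal sequence, citing the homozygote blot and trace. Heterozygotes will be described as carrying one normal and one mutant allele.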